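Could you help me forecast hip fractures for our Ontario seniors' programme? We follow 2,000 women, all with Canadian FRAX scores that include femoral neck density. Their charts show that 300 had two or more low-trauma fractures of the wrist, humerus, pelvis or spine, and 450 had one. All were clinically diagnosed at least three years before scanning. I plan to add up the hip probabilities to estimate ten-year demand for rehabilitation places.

After multiple old fractures, hip risk runs roughly 70% above Canadian FRAX's prediction, because its yes/no input ignores number. Multiply those 300 women's hip probabilities by 1.7, then sum across everyone. If they average 5%, they contribute about 26 expected cases instead of 15. Leave the other hip probabilities unchanged, even after a lone hip fracture.

Should you also forecast major osteoporotic fractures, multiply that probability by 1.3, once, for clinical vertebral or multiple fractures.

The hip factor is imprecise and only internally validated, so also plan for values from 1.3 to 2.1.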